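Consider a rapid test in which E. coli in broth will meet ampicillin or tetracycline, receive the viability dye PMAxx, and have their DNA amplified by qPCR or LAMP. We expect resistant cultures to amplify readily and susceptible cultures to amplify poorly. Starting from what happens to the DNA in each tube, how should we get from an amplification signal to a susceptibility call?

PMAxx blocks amplification of the DNA it reaches once it is illuminated. If a fraction f escapes, and we assume doubling in each qPCR cycle, then ΔCt = Ct with dye − Ct without dye = −log2(f). The measurement therefore describes dye access.

To infer susceptibility, we must further assume that exposed susceptible cells admit dye while exposed resistant cells exclude it. Whether that holds depends on the drug and the Gram-negative enhancer.

After ampicillin, dye alone separates the two, but enhancer lowers the resistant signal to the heat-killed level. It may let dye into survivors, or help residual drug truly damage them. After tetracycline, dye alone leaves susceptible cells looking resistant, possibly because blocked translation leaves membranes intact, and enhancer separates them. These effects hold for resistant 22-4183 and susceptible ATCC 25922, and could vary among isolates.

It follows that one staining condition cannot serve both drugs. Live and heat-killed controls measure f only without antibiotic, so they cannot test our second assumption. Agreement between qPCR and LAMP cannot test it either, as both inherit the same dye error. Known resistant and susceptible strains must be exposed to drug in every run, beside live, heat-killed and no-template controls.

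In practice, combine equal volumes of cells at about 10^7 CFU/mL and drug, reaching 16 µg/mL ampicillin or 8 µg/mL tetracycline. Allow 30 minutes at 37°C. Bring PMAxx to 25 µM, including 1× enhancer for tetracycline only. Keep dark for 10 minutes, illuminate on ice for 10 minutes, and extract.

A ΔCt near the live control indicates resistance, and a larger one indicates susceptibility. For DNAzyme-LAMP, convert absorbances at 655 nm to (sample − blank)/(no-template control − blank), and call resistance above the similarly scaled no-template mean plus two standard deviations.

Treat a run with a failed control as indeterminate, repeat it and confirm by broth microdilution. Accept calls from passing runs as presumptive.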